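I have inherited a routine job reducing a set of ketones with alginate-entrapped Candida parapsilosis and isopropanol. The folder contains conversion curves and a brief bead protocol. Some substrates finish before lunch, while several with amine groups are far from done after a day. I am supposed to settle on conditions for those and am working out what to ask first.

My first question is how often each batch of beads must work, because that decides the gelling ion. Copying the usual calcium bath could sacrifice a good deal of conversion on exactly these slow compounds. Fresh zinc beads can take them further, amines included.

For single runs, then, I start with zinc. For extended reuse I start with calcium, since by around six cycles I should expect zinc beads to keep only about a tenth of their activity, and calcium beads roughly a third or more.

I will drip one slurry of cells in 1.3% alginate into separate chilled baths of the two chlorides, each at 2% w/v. Twelve hours of curing sounds harsh for zinc, but the advantage can survive it. After three washes in 50 mM Tris at pH 7.5, I will follow the difficult ketones at 2, 4, 8 and 24 hours with equal loadings. The fast ones would probably just tie. This guidance has little replication behind it, so my own curves and enantiomeric excess measurements must precede any scale-up.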